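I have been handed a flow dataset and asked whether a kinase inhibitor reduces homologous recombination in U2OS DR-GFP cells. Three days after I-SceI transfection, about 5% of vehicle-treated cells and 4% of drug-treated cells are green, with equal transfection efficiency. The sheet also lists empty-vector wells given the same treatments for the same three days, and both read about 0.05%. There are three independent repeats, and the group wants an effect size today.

A hasty verdict of "confounded" would throw away a usable result. I would worry if the drug turned the integrated reporter green without the nuclease, because that extra signal can hide inhibition. I would then remeasure with pre-cut, non-replicating plasmids. But the empty-vector wells show tiny, unchanged background in this line at this dose and duration, so the usual comparison holds. I will normalize to transfection, divide drug by vehicle within each repeat, and report a reduction of roughly 20%, with its confidence interval.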